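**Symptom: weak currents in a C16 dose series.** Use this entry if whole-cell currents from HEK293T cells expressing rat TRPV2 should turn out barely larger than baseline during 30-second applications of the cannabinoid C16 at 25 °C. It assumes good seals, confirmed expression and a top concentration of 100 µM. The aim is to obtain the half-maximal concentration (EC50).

**Explanation.** In this system, unheated channels respond weakly to C16, and simply warming the bath only doubles the current. A prior heat ramp enlarges it greatly, but the response then rises for minutes at 25 °C, so short applications still understate it. More compound is no solution, since solubility ends at 100 µM.

**Remedy.** Use the heat ramp and warm recording together.

1. Work in calcium-free solutions containing 5 mM EGTA externally and 10 mM internally. Change coverslips after every cell.
2. At −70 mV, before adding agonist, heat once from 25 to about 60 °C at 5 °C/s.
3. Maintain 42 °C and hold at 0 mV, sweeping from −100 to +100 mV at 0.4 V/s each second.
4. Take a warm baseline. Give vehicle and untransfected controls the same heating.
5. Deliver 10, 30, 60 and 100 µM, verifying each plateau.
6. Fit baseline-subtracted currents to the Hill equation, separately at −100 and +100 mV.

Mark a curve that remains steep at 100 µM as unresolved. Otherwise, report an apparent EC50 for preheated channels at 42 °C.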